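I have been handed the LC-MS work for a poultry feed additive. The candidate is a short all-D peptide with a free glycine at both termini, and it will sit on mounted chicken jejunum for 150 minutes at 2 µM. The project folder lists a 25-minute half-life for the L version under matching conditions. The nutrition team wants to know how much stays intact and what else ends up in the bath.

My instinct is to write "mostly intact," but those ends bother me. Glycine is its own mirror image, so making the peptide all-D left both terminal residues as they were. I cannot rely on their neighbors to keep mucosal peptidases away.

I will pencil in twice the L half-life, which is 50 minutes. Then 2^(−150/50) leaves one eighth, or 250 nM. Halving and doubling that half-life brackets the answer at roughly 30 to 700 nM. My standards therefore need to cover bath concentrations from 20 nM to above 2 µM, allowing for the quench.

I also cannot just copy the old fragment method, since a different product may now dominate. I need transitions for trimming at either end and at both.

Support for the doubling is slim, reports from other groups vary, and chicken tissue may behave differently. I will check by sampling every 20 minutes through 100 minutes, plotting the natural log of concentration, and calculating −0.693/slope if it is linear. Should the parent vanish without fragments appearing, I will investigate adsorption and uptake.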